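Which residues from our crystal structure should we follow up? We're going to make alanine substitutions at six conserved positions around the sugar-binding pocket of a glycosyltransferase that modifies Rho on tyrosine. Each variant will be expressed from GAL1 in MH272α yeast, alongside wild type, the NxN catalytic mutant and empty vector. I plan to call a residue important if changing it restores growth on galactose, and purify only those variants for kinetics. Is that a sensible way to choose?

Best answer: Choose the scoring plate by comparing wild type with NxN on both glucose and galactose. With several enzymes of this family, even NxN fails on galactose, so your rule could discard essential residues. Their wild types already inhibit growth on glucose, where NxN grows. Spot density-matched dilutions of every variant with all three controls on each sugar. If glucose separates wild type from NxN and the vector grows, rank the variants there. Check protein levels after brief induction, and take forward those that restore growth while remaining about as abundant as wild type.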